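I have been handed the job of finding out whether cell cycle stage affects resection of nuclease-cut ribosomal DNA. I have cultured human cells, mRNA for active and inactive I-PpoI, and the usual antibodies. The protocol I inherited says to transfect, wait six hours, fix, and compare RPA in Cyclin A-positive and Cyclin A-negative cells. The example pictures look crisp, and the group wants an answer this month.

Before copying this, I should think about what happens during the wait. The enzyme can cut again whenever a site is restored, so a longer incubation also means longer damage. RPA is mainly an S/G2 feature through hour two, but begins turning up in G1 near hour four. At hour six I could find it everywhere and wrongly decide that stage is irrelevant. Repeating the protocol would just repeat the error.

My most important change is therefore to harvest at 0, 1, 2, 4 and 6 hours. If material runs short, I will keep the two-hour sample. Most nucleoli are capped by then, so scoring should be manageable.

Next, I need to know that an RPA-negative cell was actually cut. I will look for similar early γH2AX in the two populations and stain the nuclease too if I can.

The expected schedule comes from just two human lines, and mine may differ. I will anchor the comparison to the first harvest where both populations are plainly damaged and S/G2 RPA has cleared background.

The inactive enzyme will define what counts as positive. I will look through the whole nucleolus as well as its border, since foci may precede caps and a cap by itself proves no resection. Then I will graph two lines over time, each showing damaged cells with RPA divided by total damaged cells in that population.

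I also want evidence that this RPA marks resected ends. Knocking down CtIP should reduce it, and RPA2 should be phosphorylated on Ser4/Ser8.

If my lines split and later rejoin, I will write that prompt resection depends on stage and that G1 resection appears after prolonged exposure. I can suggest break persistence as the reason, but cannot exclude naturally slow G1 processing. Nor will I carry these timings over to other loci or to irradiation.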